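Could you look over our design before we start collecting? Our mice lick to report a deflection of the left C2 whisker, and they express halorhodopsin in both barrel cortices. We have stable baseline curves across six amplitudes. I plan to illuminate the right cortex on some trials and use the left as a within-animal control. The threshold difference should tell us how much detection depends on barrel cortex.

Add simultaneous bilateral silencing. Contralateral silencing can bias mice toward "no" and ipsilateral silencing toward "yes", so your subtraction could greatly overstate the deficit.

Interleave all three with laser-off trials at every amplitude, including zero, matching light per site. Fit P(yes) = 1/(1 + exp(−(b0 + b1 × amplitude))) and compare each condition with laser-off. Results vary between labs, so verify that opposite shifts in b0 and false alarms cancel bilaterally in your mice. If they do, the bilateral drop in b1 estimates the sensory contribution. Expect it to be small.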